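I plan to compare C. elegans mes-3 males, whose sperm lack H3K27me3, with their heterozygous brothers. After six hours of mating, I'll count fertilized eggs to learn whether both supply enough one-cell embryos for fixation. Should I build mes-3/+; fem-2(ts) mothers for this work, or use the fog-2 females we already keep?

Choosing the handier background can remove the very condition that lets a factor show itself. A fungal suppressor of plant immunity, for example, looks inert unless the trigger of the immune response is supplied too. With unmarked worm sperm, offspring sterility reportedly appears only with mes-3/+; fem-2(ts) mothers, feminized at 24 °C, with broods reared at 15 °C. Substituting fog-2 could conceal it.

To mislead you, though, that difference would have to reach your readout. It concerns the offspring's fertility as adults, and your question ends at the one-cell embryo. An egg counts the same whatever its germline would have become. Use your fog-2 females, with equal numbers of age-matched males in both groups.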